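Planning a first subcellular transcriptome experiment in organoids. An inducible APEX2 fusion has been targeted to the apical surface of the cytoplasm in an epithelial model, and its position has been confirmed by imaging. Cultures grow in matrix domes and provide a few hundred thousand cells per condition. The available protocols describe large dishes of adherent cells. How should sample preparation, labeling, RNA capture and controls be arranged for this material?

I'd label intact organoids freed from matrix, piloting yield first.

- Induce for about 24 hours, release with cold, nonenzymatic recovery solution, and recheck polarity after rewarming. BSA-coated tips reduce losses.
- Load with 5 mM biotin-aniline for 30 minutes at 37 °C. The customary 0.5 mM limits RNA yield, and biotin-phenol loses specificity at 5 mM. Add 1 mM peroxide for one minute, quench with ascorbate, Trolox and azide, and wash before TRIzol lysis.
- DNase-treat, save 5% as input, and capture on about 10 µL of streptavidin C1 beads for picogram-input libraries.
- Run triplicates with no-peroxide controls and expression-matched cytosolic APEX2, your reference for apical enrichment.

The best dose in organoids is uncertain, so pilot both, keeping 5 mM if recovery rises and enrichment over a nuclear RNA holds. Check penetration by streptavidin staining of a biotin-phenol aliquot. If qPCR barely exceeds background, pool more domes. If labeling is uneven, try organoid-derived Transwell monolayers.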